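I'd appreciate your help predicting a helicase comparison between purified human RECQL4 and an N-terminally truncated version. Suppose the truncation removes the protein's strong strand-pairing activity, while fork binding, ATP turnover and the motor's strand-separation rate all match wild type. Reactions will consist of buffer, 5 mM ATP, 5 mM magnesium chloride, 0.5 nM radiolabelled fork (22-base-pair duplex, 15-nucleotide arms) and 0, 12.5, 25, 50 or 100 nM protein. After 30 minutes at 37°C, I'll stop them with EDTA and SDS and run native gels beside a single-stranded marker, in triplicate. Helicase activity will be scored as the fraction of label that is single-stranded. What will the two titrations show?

Your reaction contains no unlabelled trap strand, so separated strands remain free to pair again, and the gel will report unwinding minus reannealing. That matters here because strand pairing is exactly where the two proteins differ. Spontaneous pairing at 0.5 nM or less is fairly slow, roughly tens of minutes to hours, and is common to both. Wild-type RECQL4, however, is present at a 25- to 200-fold excess over fork and can actively rebuild the duplex throughout the incubation.

The truncated protein will therefore look like the better helicase, despite having an identical motor. Its single-stranded fraction should rise with concentration towards a plateau. Wild type should give less product, with a curve that may flatten early, fall at higher concentrations or barely rise above background. The exact shape and the size of the gap depend on the relative pairing and unwinding rates. EDTA and SDS will stop the proteins but will not recover strands that have already reannealed.

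To compare strand separation, add an excess of unlabelled oligonucleotide matching the labelled strand's duplex region as you start the reaction, so that it captures the unlabelled partner. Titrate it, starting at roughly 10- to 20-fold over fork, because too much single-stranded DNA can sequester the enzyme. Take early time points and measure annealing separately without ATP. With effective trapping, the two titrations should largely converge, showing that the apparent gain came from lost strand pairing.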